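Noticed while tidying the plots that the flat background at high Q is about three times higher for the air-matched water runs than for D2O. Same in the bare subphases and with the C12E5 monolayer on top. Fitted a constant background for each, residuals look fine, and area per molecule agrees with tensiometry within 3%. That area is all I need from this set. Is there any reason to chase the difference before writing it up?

No, that difference is expected, and you can go ahead and write it up. Air-matched water is about 92% H2O, and hydrogen scatters neutrons incoherently far more strongly than deuterium does, which produces a higher flat background. A factor of three is unremarkable, as the exact ratio depends on the instrument, the wavelengths and the contribution from the sample surroundings.

Seeing the same thing on the bare subphases shows that it comes from the water, and fitting a separate constant for each run is a standard way to handle it. The area per molecule is set mainly by the low-Q signal, where a deuterated monolayer sits well above the background. Your clean residuals and 3% agreement with tensiometry support that treatment.

For the methods, you could write: "A constant background was fitted to each dataset and was higher for air-matched water owing to incoherent scattering from hydrogen."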